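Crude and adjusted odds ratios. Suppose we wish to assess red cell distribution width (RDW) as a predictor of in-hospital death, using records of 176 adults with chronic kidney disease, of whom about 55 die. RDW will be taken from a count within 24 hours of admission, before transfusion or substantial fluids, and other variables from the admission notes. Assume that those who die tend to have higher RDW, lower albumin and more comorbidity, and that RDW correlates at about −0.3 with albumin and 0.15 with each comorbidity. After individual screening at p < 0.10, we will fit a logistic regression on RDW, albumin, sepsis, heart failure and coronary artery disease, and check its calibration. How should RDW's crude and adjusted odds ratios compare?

I'll start with what logistic regression needs from these records. It separates predictors well when each has variation of its own and there are enough outcomes to estimate their effects. About 55 deaths for five predictors is workable, and RDW measured before transfusion or substantial fluids reflects the patient's own admission state.

RDW and albumin both track inflammation and nutrition, so could they be too alike to separate? A correlation of −0.3 means that they share only 9% of their variance. Adding three comorbidity correlations of 0.15 gives RDW a variance inflation factor of roughly 1.1 to 1.2, widening its standard error by about 5 to 10%. Troublesome collinearity would need correlations nearer 0.8 or 0.9. Here most of RDW's variation is its own, and this overlap won't manufacture an independent effect.

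The overlap does produce ordinary confounding. Patients with high RDW tend to have lower albumin and more comorbidity, both of which accompany death. The crude estimate therefore includes some of their prognostic contribution, and adjustment should remove that part.

I also have to allow for a way in which odds ratios differ from linear regression slopes. Adding strong outcome predictors can move an odds ratio away from one even without confounding. That could offset some of the shrinkage, but with all four covariates confounding in the same direction, I doubt it would reverse it unless RDW's own effect were very strong. It does mean that the change isn't an exact measure of confounding.

I expect a crude odds ratio above one and an adjusted odds ratio that is modestly smaller, probably still above one, with a somewhat wider interval on the log scale. Whether that interval excludes one depends on the effect size, which isn't given. I'd report both per percentage point of RDW and read a persisting association as prognostic information beyond albumin and these three conditions.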